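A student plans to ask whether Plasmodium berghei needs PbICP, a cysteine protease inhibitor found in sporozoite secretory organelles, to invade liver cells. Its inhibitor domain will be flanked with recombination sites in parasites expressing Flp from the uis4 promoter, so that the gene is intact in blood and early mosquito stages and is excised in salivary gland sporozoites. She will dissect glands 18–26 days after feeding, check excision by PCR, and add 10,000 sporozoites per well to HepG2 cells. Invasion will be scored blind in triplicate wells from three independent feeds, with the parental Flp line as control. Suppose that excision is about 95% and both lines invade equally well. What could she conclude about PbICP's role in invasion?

Excision stops new transcription, but it leaves existing protein and mRNA in place. Your design keeps the gene intact while oocyst sporozoites form and stock their secretory organelles, so the issue is whether that stock runs out before the assay.

Sporozoites reach the glands from roughly day 14 onward, and Flp must then accumulate and act. At dissection, most will have lacked the gene for perhaps a few days to ten days. They do not divide, so nothing dilutes the protein, and turnover of stored material at about 20°C is probably slow. As a rough illustration, five days would leave 3% with a one-day half-life, but 50% with a five-day half-life. Invasion takes only minutes and may need just a fraction of the stock.

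Unexcised parasites matter much less. They contribute about 500 of your 10,000 sporozoites, far too few to sustain normal invasion.

You could conclude only that the intact gene is not needed after excision for invasion of HepG2 cells. The sporozoites probably still carry PbICP, so the protein could nevertheless be essential. Measure it against the parental line by immunofluorescence and blotting with an antibody to the inhibitor domain. If it persists, you will need earlier excision, which may impair gland entry, or acute removal or blockade of the protein.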